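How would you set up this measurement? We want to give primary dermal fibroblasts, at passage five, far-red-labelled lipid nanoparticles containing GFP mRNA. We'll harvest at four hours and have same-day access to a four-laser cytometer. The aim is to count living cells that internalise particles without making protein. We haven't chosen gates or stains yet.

Your target group is defined by failure to do something, and dying cells fail at most things. Any that your definition of living admits will collect in precisely that group. You would then overcount fibroblasts with a delivery problem.

In HeLa cells, such particles can soon produce damaged, low-forward-scatter cells with near-normal uptake and almost no expression. Roughly half can evade eFluor 450, possibly for reasons of membrane penetration, though hardly any evade propidium iodide (PI) plus Annexin V. Fibroblasts may differ, so build in the check.

Compare treated and untreated singlets on scatter, gating any low-forward-scatter population separately. Stain unfixed cells with 5 µg/mL PI and violet-excited Annexin V in calcium-containing buffer for 15–30 minutes in the dark, then dilute and run without washing. Back-gate the particle-positive, GFP-negative cells. Count those in the main, stain-negative population as your target, and report the damaged ones alongside.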